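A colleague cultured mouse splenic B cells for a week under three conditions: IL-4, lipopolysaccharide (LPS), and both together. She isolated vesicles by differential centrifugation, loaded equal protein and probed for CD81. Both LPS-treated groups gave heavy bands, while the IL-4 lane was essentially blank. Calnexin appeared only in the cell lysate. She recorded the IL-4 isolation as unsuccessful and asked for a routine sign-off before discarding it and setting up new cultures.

She should keep the preparation, because this is the blot one would expect even if all three isolations had worked. The stimulus determines which tetraspanins are detectable in these vesicles. LPS brings up strong CD81, and LPS plus IL-4 also gives strong CD63, but neither is dependable with IL-4 alone. Fresh cultures would probably give the same blank, and switching to CD63 would not help.

CD9 is detectable under all three conditions and is the right common marker. She should run about 10 µg of each preparation without reducing agent, verify loading by Ponceau and look for CD9 at 22–27 kDa. She also needs cell-free medium carried through the isolation, as serum can produce a CD9 band. Clear signal above that control, together with her calnexin result, qualifies the preparation. If CD9 is also missing, she should test a known positive before rejecting it.

This pattern has only limited, qualitative support, so her repeat is a useful check. Her notebook should say that CD81 was undetected, since a little may still be there.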